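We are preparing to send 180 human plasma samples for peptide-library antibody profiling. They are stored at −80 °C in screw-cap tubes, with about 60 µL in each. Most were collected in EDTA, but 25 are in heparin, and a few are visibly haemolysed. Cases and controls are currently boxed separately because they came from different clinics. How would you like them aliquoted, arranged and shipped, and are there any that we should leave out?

Please include all 180. Heparin can inhibit PCR, but most washes away during antibody capture, and moderate haemolysis rarely matters. Flag both, especially if concentrated in cases or controls.

Thaw once on ice, mix, spin briefly and aliquot 20 µL into skirted polypropylene 96-well plates, keeping the remainder. Spread cases, controls, clinics and anticoagulants evenly across three plates, randomising positions and leaving at least eight wells each for assay controls. Duplicate a few samples across plates. Randomising won't separate clinic from disease effects, so add controls from the case clinic if possible.

Seal with foil rated for −80 °C, freeze upright, bag with absorbent and ship overnight early in the week on three days' dry ice. Confirm the layout before aliquoting, and email a coded plate map, including any known infection risks.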